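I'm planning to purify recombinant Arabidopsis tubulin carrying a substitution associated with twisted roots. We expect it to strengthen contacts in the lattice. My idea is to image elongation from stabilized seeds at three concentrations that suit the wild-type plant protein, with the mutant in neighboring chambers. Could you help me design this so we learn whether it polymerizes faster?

Let the mutant's behavior set its concentrations. Tubulin that favors assembly can be perfectly active and still yield nothing measurable on seeds where wild type does well, so your three chambers could leave you discarding good protein.

Titrate it pure, from your highest planned concentration to perhaps a tenth of your lowest, with a wild-type control. Measure wherever seeds elongate cleanly. Use matched concentrations if both proteins grow at them, and otherwise compare fitted slopes of growth rate versus concentration.

Should every dilution fail, combine equal amounts of mutant and wild type, and compare with pure wild type at the same totals. Choose totals whose wild-type half cannot sustain growth, and run that half alone to verify it. Find those values with your plant protein.

Is the combination sure to work? No. It does for yeast α-V410A, but it is unproven for other mutants, and might be no better than changing seeds.

Start with the titration, then, and keep the blend in reserve, reporting any rates it gives as blend rates.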